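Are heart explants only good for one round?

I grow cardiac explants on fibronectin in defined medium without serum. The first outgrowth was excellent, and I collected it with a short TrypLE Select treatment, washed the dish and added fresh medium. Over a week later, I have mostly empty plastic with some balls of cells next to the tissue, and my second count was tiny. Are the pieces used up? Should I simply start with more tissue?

Best answer: Don't throw them out yet. Balls of cells beside empty plastic suggest that cells are still coming out and have nothing to hold. Around seven minutes of TrypLE seems enough to take off fibronectin, and your medium lacks the serum proteins that would normally stand in for it. Washing gets rid of the enzyme but puts nothing back, and extra tissue would face the same surface.

From now on, end every harvest by coating again. After collecting the cells and gently rinsing, flood the dish, explants included, with fibronectin at 10 µg/mL in saline. Try 5 mL for a 100 mm dish. Give it half an hour at 37°C, then swap in your usual medium. You can also just put 10 µg/mL fibronectin in the fresh feed.

Over the next few days, look for cells flattening and travelling outward. The stripping explanation is an inference from sparse evidence, and not every setup has this trouble, so keep one dish on your old routine. Film it if you can, since cells crawling out and back in would point to poor attachment.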